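Can something be busy and still register as idle? Some cell receptors constantly drive two pathways, one raising the messenger molecule cAMP and the other lowering it. A test that reads only cAMP may show nothing at all. Pharmacologists expose the activity by disabling each pathway in turn. Any measurement that adds up opposing contributions can conceal them in this way.

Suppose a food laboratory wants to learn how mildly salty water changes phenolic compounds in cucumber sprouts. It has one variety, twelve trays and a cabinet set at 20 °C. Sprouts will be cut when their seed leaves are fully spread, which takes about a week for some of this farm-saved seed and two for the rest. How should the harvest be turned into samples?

The quick and slow sprouts are the two pathways, and a ground-up trayful is the cAMP reading. If they react differently, salt could be declared unimportant while strongly affecting one group.

That remains a suspicion in cucumber, but it can happen in melon. There, sprouts reaching the same stage a week apart can differ in composition more than moderate salt treatments do, and respond differently to salt. Sprouts also bring a further complication: salt can enlarge the slow group, changing the blend without changing either ingredient.

Fortunately, nothing needs disabling, because sprouts can be sorted by hand. The laboratory should germinate about 200 seeds to choose two harvest windows, then sow enough for each tray's smaller harvest to provide 0.1 g of dry tissue. Early and late sprouts should be counted, freeze-dried, weighed and extracted separately. The analysis should include harvest group and its interaction with salt, allowing for the pairing of samples from one tray. Salted and unsalted sprouts can then be compared compound by compound, early with early and late with late.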